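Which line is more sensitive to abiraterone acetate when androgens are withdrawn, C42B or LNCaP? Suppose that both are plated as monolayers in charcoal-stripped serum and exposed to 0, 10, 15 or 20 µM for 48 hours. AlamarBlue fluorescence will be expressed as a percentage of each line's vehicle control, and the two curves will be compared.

Write blank-subtracted fluorescence as F = aN, where N is cell number and a is signal per cell. Dividing by the vehicle values gives

F/F₀ = (a/a₀)(N/N₀).

The planned comparison assumes that a = a₀. Yet in both lines, these doses raise F while DNA and ATP remain flat or decline slightly. A difference between the curves could therefore reflect a instead of N. Blank subtraction cannot help, because the drug has no effect on fluorescence without cells.

We need a separate estimate of N. Write DNA content as D = dN. If DNA per cell, d, is unchanged, then

N/N₀ = D/D₀, and R = (F/F₀)/(D/D₀) = a/a₀.

That condition has yet to be verified here, so count cells in spare vehicle and top-dose wells.

For each line, read alamarBlue, then lyse the same wells and measure D with PicoGreen. An R that repeatedly exceeds one means that treatment adds signal per unit of DNA. Compare the lines using D/D₀, cross-checked against ATP from parallel wells.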